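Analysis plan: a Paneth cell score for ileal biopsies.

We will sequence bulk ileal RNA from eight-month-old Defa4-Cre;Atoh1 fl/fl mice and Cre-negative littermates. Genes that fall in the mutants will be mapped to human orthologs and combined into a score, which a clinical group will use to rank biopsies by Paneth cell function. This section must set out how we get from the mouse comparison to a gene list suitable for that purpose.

Gene selection will wait for cell counts from the sequenced animals. As this cross ages, it loses all small intestinal secretory lineages while colonic specification persists, so an unchecked list could also track goblet, enteroendocrine and tuft cells. We will count those three lineages and Paneth cells in ileum and colon against the littermates. If only Paneth cells are missing, score development will proceed. If the ileal loss is broad, as expected at eight months, we will label the list a secretory cell signature and derive the Paneth score from younger mice with confirmed selective loss.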